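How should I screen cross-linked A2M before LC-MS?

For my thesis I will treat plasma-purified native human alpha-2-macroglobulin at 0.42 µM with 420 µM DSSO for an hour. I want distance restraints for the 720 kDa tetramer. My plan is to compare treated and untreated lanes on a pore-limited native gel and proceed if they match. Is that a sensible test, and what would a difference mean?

The lanes probably won't match, and the sample may be fine anyway. With that treatment, native A2M partly runs as dimers on the gel but elutes as a tetramer in size-exclusion chromatography (SEC).

Why it does so is unsettled. One untested idea is that modifying lysines weakens an interface without bridging it, letting electrophoresis pull the halves apart. Another is that some dimers are already free in solution, too scarce or too quickly exchanging for SEC to resolve. A tetramer peak cannot distinguish these. Your next step is the same under either explanation, since most of the protein in solution is tetrameric.

Quench with 50 mM Tris-HCl, then compare the reaction with a solvent-only control on Sephacryl S-300 HR, loading matched concentrations. Should the control dissociate too, sort out your protein or column conditions first. Abandon the batch if the control survives but too little treated tetramer does. Given enough intact material, take the peak without its shoulders and digest it.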